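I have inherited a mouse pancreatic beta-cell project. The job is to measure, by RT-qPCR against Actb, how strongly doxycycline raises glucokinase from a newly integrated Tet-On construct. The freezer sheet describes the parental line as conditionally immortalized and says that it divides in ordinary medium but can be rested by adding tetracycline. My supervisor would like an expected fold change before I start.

Why would tetracycline rest these cells before our construct ever went in? That sounds like an immortalizing gene under Tet-Off control. I need the derivation first, including each regulator and the promoter on that gene.

If the Tet-Off activator tTA is there, it will drive our glucokinase in plain medium, even with tetracycline-free serum. Doxycycline will merely hand the same operators to rtTA. My provisional answer is therefore high baseline expression with little gain. I am reasoning from mechanism for this line, so I must test it.

I will transfect parental cells with a Tet-responsive reporter that has no rtTA and look for strong signal that doxycycline suppresses. I will also count treated and untreated parental cells, since arrest could masquerade as a glucokinase effect.

For the engineered cells, I will collect both conditions at 0, 24 and 48 hours. ΔCt is transgene Ct minus Actb Ct, and induction is 2^(untreated ΔCt − treated ΔCt). Plentiful baseline transcript with a ratio near one would send me to a cumate switch.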